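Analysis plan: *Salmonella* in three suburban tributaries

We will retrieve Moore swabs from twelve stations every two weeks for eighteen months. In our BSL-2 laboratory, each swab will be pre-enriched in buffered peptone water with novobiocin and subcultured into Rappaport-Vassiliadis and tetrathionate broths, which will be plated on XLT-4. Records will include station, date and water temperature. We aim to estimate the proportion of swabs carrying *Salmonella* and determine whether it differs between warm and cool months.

Because both broths can miss culturable *Salmonella*, two negative broths will not define a negative swab. Throughout the study, we will also streak every pre-enrichment directly onto XLT-4 on transfer day, incubate at 37°C, and read at 24 and 48 hours. Any confirmed isolate will make a swab positive, while "not detected" will require all routes to be negative. Each month, we will divide positives missed by both broths by all positives. Seasons will be compared with and without these swabs, since changing broth recovery can imitate changing prevalence.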